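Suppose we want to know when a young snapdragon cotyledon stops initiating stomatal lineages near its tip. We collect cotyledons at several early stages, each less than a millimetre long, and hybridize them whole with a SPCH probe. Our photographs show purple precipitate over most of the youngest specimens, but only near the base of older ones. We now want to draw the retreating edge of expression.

These pictures arise because alkaline phosphatase, bound to the probe through an antibody, converts NBT/BCIP into a deposit. A crowd of expressing cells is easy to see. A lone cell may never become visible, probably because sensitivity is too low. Your retreating edge could therefore mark where expressing cells become sparse.

To locate the last cells, change the detection. Quench endogenous peroxidase, block, and follow the DIG probe with mouse anti-DIG, a peroxidase-coupled secondary and fluorescent tyramide, with washes between. Give the cotyledons two days in ClearSee containing 1% Calcofluor White to outline their cells. Then take confocal stacks right out to the tip.

Look for granular clusters that are absent from sense controls, and confirm in orthogonal views that they are epidermal. Plot each cell's fractional distance from the base against cotyledon length.

Could we just extend the purple boundary by a fixed amount? No, because the evidence for this loss is narrow and qualitative, and sometimes the methods agree. You have to check your own tissue.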